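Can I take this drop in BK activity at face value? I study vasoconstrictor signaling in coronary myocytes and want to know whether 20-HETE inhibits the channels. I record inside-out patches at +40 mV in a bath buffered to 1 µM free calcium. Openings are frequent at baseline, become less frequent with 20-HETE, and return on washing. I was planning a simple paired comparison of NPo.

Your patches are excised, so the bath buffer fixes the calcium that the channels see. In intact cells, a calcium-mobilizing agonist can mask its own inhibition of BK channels, which calls for holding calcium high with ionomycin beforehand. You have no such competing rise, and you already have plenty of openings. Go ahead with the paired comparison. Calculate 1 − NPo(20-HETE)/NPo(baseline) from stable periods in each patch, and compare it with time-matched vehicle controls. Recovery on washing supports reversible inhibition and argues against rundown.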